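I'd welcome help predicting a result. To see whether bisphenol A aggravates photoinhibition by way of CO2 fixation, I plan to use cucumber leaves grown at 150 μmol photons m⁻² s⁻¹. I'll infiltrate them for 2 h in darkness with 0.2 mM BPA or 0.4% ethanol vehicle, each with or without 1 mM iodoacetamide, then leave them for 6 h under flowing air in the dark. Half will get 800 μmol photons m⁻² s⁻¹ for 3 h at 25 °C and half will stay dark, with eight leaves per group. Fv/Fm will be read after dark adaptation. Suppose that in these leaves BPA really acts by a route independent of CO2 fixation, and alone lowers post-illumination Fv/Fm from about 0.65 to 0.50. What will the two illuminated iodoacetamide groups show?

Your comparison depends on iodoacetamide shutting down the Calvin cycle while leaving room for further loss of photosystem II. If BPA acted only through CO2 fixation, it would then have nothing left to inhibit, whereas an independent action should still add damage.

The main risk is that iodoacetamide and strong light push Fv/Fm so low that the groups become indistinguishable. Your vehicle leaves fall from about 0.80 to 0.65, which is moderate stress. Blocking fixation will worsen this considerably, partly by suppressing repair. Assuming a rough net inactivation rate of 0.2 to 0.4 per hour, three hours would leave Fv/Fm at around 0.25 to 0.45. BPA alone leaves 77% of the vehicle value, and a similar proportional effect would take those figures to about 0.19 to 0.35. Masking would become serious near 0.10, where the gap would be only about 0.02. That requires roughly twice the assumed rate, which is possible but less likely at this light dose and 25 °C.

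A second risk is overlap further downstream. If BPA acted solely on D1 repair and iodoacetamide had already abolished that repair, their effects would not add. This needs both a particular BPA mechanism and an essentially complete block, so I would not make it the prediction. Iodoacetamide does alkylate other thiols, but your dark groups will reveal any appreciable direct injury to photosystem II.

I would expect both illuminated iodoacetamide groups to fall well below the vehicle value, with BPA plus iodoacetamide lower than iodoacetamide alone. As rough figures, think of 0.35 for iodoacetamide and 0.25 to 0.28 for the combination, with dark leaves staying near 0.80. The gap may be smaller than the original 0.15, so compare proportional losses before reading that narrowing as evidence of a shared pathway.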